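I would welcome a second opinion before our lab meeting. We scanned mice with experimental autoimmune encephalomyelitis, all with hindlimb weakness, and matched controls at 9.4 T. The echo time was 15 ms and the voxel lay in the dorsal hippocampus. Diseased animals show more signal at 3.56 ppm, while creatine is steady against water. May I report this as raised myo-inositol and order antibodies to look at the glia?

Your voxel is in the hippocampus, where myo-inositol is the default assignment. That label becomes doubtful in mouse lumbar cord grey matter, because glycine is abundant there and appears to dominate the same peak. Forebrain contains much less glycine, and having a disease that affects the cord does not alter which tissue you sampled. Run your standard sequence-matched brain fit, apply your normal quality limits, and compare myo-inositol/creatine between groups. Report a confirmed increase as raised myo-inositol, consistent with gliosis, and go ahead with the astrocyte and microglial staining.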